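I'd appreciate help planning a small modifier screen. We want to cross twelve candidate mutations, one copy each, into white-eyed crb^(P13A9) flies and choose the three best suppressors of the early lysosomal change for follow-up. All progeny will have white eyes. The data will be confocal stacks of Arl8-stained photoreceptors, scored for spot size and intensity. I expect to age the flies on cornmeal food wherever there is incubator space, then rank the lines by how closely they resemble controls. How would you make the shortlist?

The Arl8 difference that you hope to suppress depends on the light the flies receive. It shows under bright days with dark nights. It disappears in constant darkness, and also in constant bright light, where controls form clusters too. If you use whichever incubator is free, an inactive candidate could resemble controls and top your list.

1. Fix the lighting before anything else. Use 12 hours at 2,100–2,500 lux, measured at the vials, and 12 hours of complete darkness. Your starting mutant tolerates this without obvious rhabdomere loss. Resist dimming it as a precaution: the minimum effective brightness isn't established, and anecdotally even normal Arl8 alignment near the rhabdomere bases needs bright days.

2. Age the flies for five days at 25°C. Keep the standard cornmeal food, because the change also requires dietary carotenoids. Include white-eyed controls and unmodified crumbs mutants in every batch.

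3. Pilot the new combinations on that cycle and on one at your usual brightness. An added mutation could alter light tolerance, and some mutants degenerate within ten days at 1,200–2,000 lux despite dark nights. If a combination deteriorates, shorten or dim its exposure, treating both reference stocks the same way.

4. Dissect about six hours after lights-on. Stain for actin as well as Arl8, and confirm that rhabdomeres are intact.

5. Working blind, use slices at least 1 µm apart and detect spots at least five standard deviations above the regional mean. Divide each stack's mean spot size and intensity by the corresponding parallel control means, and treat flies as replicates.

6. Check that unmodified mutants exceed controls in each batch. If they don't, that batch cannot demonstrate suppression, so check the lamps and food and repeat it.

From the batches that pass, shortlist up to three candidates that most consistently bring size and intensity toward control values while leaving the rhabdomeres intact.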